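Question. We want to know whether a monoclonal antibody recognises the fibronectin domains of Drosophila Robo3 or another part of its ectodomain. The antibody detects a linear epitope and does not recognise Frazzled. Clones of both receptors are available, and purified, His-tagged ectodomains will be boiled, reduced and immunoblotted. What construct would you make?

Model answer. The obvious construct carries Frazzled's fibronectin domains in place of Robo3's. So large an exchange can mislead when it removes a second function that also feeds the readout. In cultured cells, this swap fails to stop Robo3 cleavage and removes detectable binding to RPTP69d, which raises surface receptor levels. Weak signalling could thus be falsely attributed to blocked shedding.

Here, however, the protein is purified and denatured. No partner, trafficking step or native fold contributes to the band, which requires only the epitope.

Make the swap, and blot equal amounts beside wild type, detecting the His tag as usual. Loss of antibody signal places the epitope within or overlapping the exchanged region, and retained signal places it elsewhere.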